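Can a helpful preparation take away something you need? Proteins made in cell extract are often precipitated and unfolded in urea to speed their entry into isolated mitochondria. Those with strong targeting signals can enter less well afterwards, probably because helpers picked up from the extract are gone.

Similarly, rice leaves are made transparent so that fluorescent cells can be seen inside. After brief fixation and clearing, some fluorescent proteins fade, possibly because too little fixative gets in, and positive cells are undercounted.

The chemistry differs, but each treatment does more than was asked of it.

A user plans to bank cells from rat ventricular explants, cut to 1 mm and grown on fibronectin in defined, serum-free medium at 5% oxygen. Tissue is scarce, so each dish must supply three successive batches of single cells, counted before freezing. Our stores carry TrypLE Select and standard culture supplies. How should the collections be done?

Whatever frees the cells will also wash over a surface needed again, and such treatments seldom spare exposed bystanders. Here the enzyme stands where urea or clearing solution stood, and fibronectin is the bystander, with no serum to replace it. Later batches could dwindle and good tissue be discarded.

Limited experience with human heart explants shows that brief TrypLE exposure can spoil adhesion although cells keep emerging, probably through coating loss. We suggest keeping the enzyme and repairing the surface. Digest at 37°C until cells lift, for eight minutes at most, collect and rinse. Then cover dish and tissue with 10 µg/mL fibronectin for 30 minutes before feeding, every time. For rat tissue this is a precaution, so pilot it against plain refeeding, comparing viable cells per milligram.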